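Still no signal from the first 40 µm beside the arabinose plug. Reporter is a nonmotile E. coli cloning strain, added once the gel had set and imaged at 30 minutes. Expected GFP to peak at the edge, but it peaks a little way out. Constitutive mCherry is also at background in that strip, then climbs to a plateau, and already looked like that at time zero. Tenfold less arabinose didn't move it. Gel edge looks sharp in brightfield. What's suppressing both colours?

Probably nothing is suppressing them: that strip most likely contains no cells. The mCherry was made before loading, so even poisoned cells should have been red at time zero. The unchanged width with less arabinose also argues against an inducer effect.

My best bet is a stagnant liquid layer around the gel that loading doesn't displace, however well you mix the suspension. Swimmers would cross 40 µm in seconds, but nonmotile cells need roughly an hour to diffuse that far.

That mechanism isn't certain, so confirm the strip is empty in phase contrast at high magnification, then load your cells with roughly 1 µm fluorescent beads around a buffer-only plug. Both should leave an immediate gap that a swimming strain can enter. If swimmers are blocked too, take a z-stack to look for a thin agarose skirt or sloping edge. Check the opposite side too, since a matching overlap there would mean an image offset.

To fill the strip, try a motile, nonchemotactic host, or put the cells in place before the source. If you find a skirt, use spacers, lower the coverslip once and leave it untouched while the gel sets, or use discs punched from a precast sheet. For existing images, keep measuring from the gel edge and plot background-subtracted GFP divided by mCherry, only where mCherry is clearly detectable. The peak will probably move to the first cells.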